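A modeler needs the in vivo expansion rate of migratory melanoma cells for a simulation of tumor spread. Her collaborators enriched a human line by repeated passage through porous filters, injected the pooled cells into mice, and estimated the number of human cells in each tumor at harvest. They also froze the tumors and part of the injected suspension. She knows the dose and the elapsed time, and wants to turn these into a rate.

Enrichment leaves parental-like cells behind, so every count sums two populations. Let f₀ and f be the selected cells' shares of the dose N₀ and final count N. Their number goes from f₀N₀ to fN over time t, giving a net rate of

r = [ln(N/N₀) + ln(f/f₀)]/t.

Using totals alone assumes f = f₀, yet parental-like cells can produce almost the entire tumor. Therefore, find a heritable distinguishing marker and measure both shares among human cells, treating each tumor separately. If selected cells are undetectable, the detection limit gives only an upper bound on r.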